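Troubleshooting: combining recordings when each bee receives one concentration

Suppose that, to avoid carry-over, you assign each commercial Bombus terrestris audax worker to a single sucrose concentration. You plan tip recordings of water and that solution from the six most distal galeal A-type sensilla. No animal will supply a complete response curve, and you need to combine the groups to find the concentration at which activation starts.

Most people would first subtract each hair's water count and pool the differences. However, sensilla 4–6 fire more to water than sensilla 1–3, and in practice sorting leaves those spikes mixed with the main sugar neuron's. Some sugars shut this firing down, so assuming that it holds steady in sucrose is unsafe, however the bees are allocated.

Keep only sensilla 1–3 in every group. Model their unsubtracted counts with bee as a random effect, compare each concentration with water, and report the lowest that is significantly higher (post hoc p<0.05).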